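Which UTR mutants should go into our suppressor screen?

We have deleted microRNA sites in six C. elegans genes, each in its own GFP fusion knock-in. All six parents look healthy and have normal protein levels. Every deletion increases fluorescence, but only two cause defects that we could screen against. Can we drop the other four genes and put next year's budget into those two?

Remake the deletions by injecting untagged worms before you drop any gene. GFP can leave health and protein levels normal yet reduce activity enough to hide an overexpression defect, so your four negatives may include good screening strains. How often this occurs is unknown. Keep the fluorescence as your expression measurement, confirm similar mRNA changes in both backgrounds, and grade each tagged and untagged mutant beside its own parent. Then choose genes by their untagged phenotypes and run the screen in those lines.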